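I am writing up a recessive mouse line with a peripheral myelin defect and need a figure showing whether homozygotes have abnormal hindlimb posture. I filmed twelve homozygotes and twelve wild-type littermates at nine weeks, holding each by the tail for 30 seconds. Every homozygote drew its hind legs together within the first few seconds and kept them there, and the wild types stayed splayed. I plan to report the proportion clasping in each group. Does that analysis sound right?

Yes, go ahead with the recordings you have. A brief test becomes misleading when mildly affected mice look normal throughout it and would close their legs only minutes later. That circumstance calls for a continuous six-minute film with early and late angle measurements. Your homozygotes close within seconds, so the short test has already detected the abnormality, and longer suspension would add stress without being needed for your question.

Write down what counts as a clasp, and have someone who does not know the genotypes score the clips. Give each mouse one yes or no result. Show the count and proportion for each genotype with confidence intervals, and compare the groups with Fisher's exact test. A representative still from each group would make the figure easy to read.

In the legend, state the age, the group sizes and the test length, and describe the wild types as showing no clasping within 30 seconds. Clasping has causes besides peripheral neuropathy, so support the motor and nerve interpretation with rotarod and nerve conduction data.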